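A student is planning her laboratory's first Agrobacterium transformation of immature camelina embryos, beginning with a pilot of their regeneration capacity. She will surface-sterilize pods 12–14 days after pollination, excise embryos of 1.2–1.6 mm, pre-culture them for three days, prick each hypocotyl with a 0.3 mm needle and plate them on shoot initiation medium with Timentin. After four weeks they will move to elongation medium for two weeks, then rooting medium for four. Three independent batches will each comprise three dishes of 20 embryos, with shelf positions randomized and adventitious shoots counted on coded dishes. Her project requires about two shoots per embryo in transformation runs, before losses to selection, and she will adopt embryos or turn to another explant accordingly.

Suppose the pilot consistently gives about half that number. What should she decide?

One shoot per embryo would describe how pricked, uninfected embryos regenerate on these media. Her requirement concerns embryos that have also been inoculated and co-cultivated with Agrobacterium, so the decision depends on whether the first number predicts the second.

Several possible explanations for a low count look weak. The narrow size range limits variation in developmental stage, and agreement across three batches argues against one poor harvest. Timentin can influence regeneration, but it will also be present in real runs. Mistaking growth from the original apex for adventitious shoots would inflate the count, so it would not explain a shortfall.

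The tempting argument is that infection can only reduce regeneration, making the pilot a best case. That could be true, since bacteria can cause browning and tissue death. However, adventitious shoots arise when cells change fate in response to injury and hormones, and a fine sterile needle supplies only a small, brief stimulus. Bacteria in that wound add sustained defense signaling and can alter the local hormone balance. Some disarmed strains also still produce cytokinin, and co-cultivation adds handling and time on medium. These influences could recruit more cells into shoot formation. The pilot could therefore give one shoot per embryo whether the explant is inadequate or is simply missing part of the stimulus it would receive in practice. Consistency between batches cannot separate those possibilities, and a twofold gap is small enough for the difference to matter.

She should keep embryos under consideration and make one addition before choosing: compare inoculated and mock-inoculated embryos through her intended co-cultivation procedure, followed by Timentin without selection. Ideally, she would include this in the pilot now and save roughly ten weeks. She should then apply the two-shoot requirement to the inoculated group and switch explants if it still falls clearly short. I am unsure whether infection will close the gap, but fairly confident that deciding without it risks discarding a usable explant.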